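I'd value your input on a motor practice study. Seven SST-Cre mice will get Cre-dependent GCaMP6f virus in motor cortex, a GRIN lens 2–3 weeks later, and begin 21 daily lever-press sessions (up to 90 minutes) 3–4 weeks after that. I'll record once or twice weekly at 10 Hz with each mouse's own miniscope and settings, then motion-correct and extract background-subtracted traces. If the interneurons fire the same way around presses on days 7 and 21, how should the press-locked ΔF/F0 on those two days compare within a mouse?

My first thought is whether the indicator will report the same firing equally well two weeks apart. Repeated illumination could bleach GCaMP6f and shrink transients, which would resemble a training-related decline. But only about two to four recordings fall in that interval, miniscope illumination is modest, and the cells keep making fresh protein during the days between them. Dividing by each session's own F0 also largely cancels a uniform loss of indicator. To matter, the loss would have to persist and be large enough for residual background to become a much greater share of F0, which seems unlikely on this schedule. Some bleaching within a 90-minute session is plausible, but it should be similar on both days and handled by a running baseline.

I also wonder about the opposite drift, with expression still rising or the tissue still recovering. Counting forward, day 7 falls about six to eight weeks after injection and four to five weeks after the lens goes in. By then, expression should be near its plateau and most surgical clouding should have cleared. Overexpression could alter a few cells, recognisable by filled nuclei and sluggish transients, but I would not expect another fortnight to change the population much.

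Finally, I consider whether 10 Hz could miss the peaks. GCaMP6f transients last a few hundred milliseconds or longer, so sampling will blur them slightly, and equally on both days.

If the interneurons fire the same way, I expect the press-locked ΔF/F0 on days 7 and 21 to be about the same in amplitude and time course within a mouse, apart from ordinary session-to-session variation. I would keep the focal plane and F0 definition consistent and compare matched cells over similar portions of each session. A substantial, consistent decline would then point to changed activity rather than indicator fading.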